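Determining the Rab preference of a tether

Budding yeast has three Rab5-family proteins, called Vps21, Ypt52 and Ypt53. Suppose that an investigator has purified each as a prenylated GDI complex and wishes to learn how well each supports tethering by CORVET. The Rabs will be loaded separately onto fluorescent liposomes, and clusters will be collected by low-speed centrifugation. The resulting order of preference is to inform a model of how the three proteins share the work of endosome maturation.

A comparison of Rabs is informative only on a membrane that lets the tether work. Vacuole-mimic formulations inherited from HOPS research carry 1–2 mol% PI3P, while CORVET with Vps21 needs five to ten times as much. On such membranes all three Rabs may score near zero, concealing any preference.

The remedy is to raise PI3P to 10 mol% at the expense of PC and leave the remainder intact. Neither a dilinoleoyl PC/PE mixture nor a palmitoyl-oleoyl version of the full formulation is adequate, even when rich in PI3P.

1. Prepare one lipid stock for the whole comparison. Its dilinoleoyl components are PC at 37.6 mol%, PE at 18, PS at 4.4 and PA at 2. The balance is soy PI at 18, long-chain PI3P at 10, ergosterol at 8, diacylglycerol at 1 and fluorescent PE at 1.
2. Form 100 nm vesicles by extrusion and divide them, reserving a portion without Rab.
3. Load each Rab at a protein-to-lipid ratio of 1:1,000 using 1 mM GTP and 20 mM EDTA (30 °C, 30 minutes). Follow with 25 mM magnesium chloride.
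4. Expose each portion, at 0.17 mM lipid, to either 100 nM CORVET or buffer (27 °C, 10 minutes).
5. Measure the total fluorescence, T, centrifuge (2,500 × g, 5 minutes), and measure the supernatant fluorescence, S.
6. Compute 1 − S/T. Establish that Vps21 stands well above the buffer and Rab-free controls before interpreting the other Rabs.

The 10 mol% figure is a practical level drawn from sparse evidence with Vps21, and it should not enter the model as a threshold or a cellular concentration. Where material permits, repeat the comparison over a PI3P range extending to at least 10 mol%, with PC equal to 47.6 minus that percentage, to see whether the ranking holds.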